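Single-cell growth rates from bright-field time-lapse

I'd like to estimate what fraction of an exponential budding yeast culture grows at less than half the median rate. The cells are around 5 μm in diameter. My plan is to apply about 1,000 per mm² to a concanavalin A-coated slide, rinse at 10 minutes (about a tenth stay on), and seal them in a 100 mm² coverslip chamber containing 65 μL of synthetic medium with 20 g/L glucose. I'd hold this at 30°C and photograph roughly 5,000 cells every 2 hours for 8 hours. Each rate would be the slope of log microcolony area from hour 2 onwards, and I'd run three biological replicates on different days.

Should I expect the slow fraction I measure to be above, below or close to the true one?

Microcolony assays rely on cells staying put, growing roughly as a flat layer and having enough medium to behave independently. Immobilised budding yeast suit this well for the first few divisions, but it is worth checking whether crowding could create slow growers here.

After rinsing you have about 100 cells per mm², or 10,000 in 65 μL. With a doubling time of roughly 90 minutes, that becomes 400,000 cells, or about 6 million per mL, which is still an exponential-phase density. They make roughly 10 μg of dry biomass and use well under a tenth of the 1.3 mg of glucose. Glucose diffuses across the typical 50 μm gap between neighbours in seconds, so local competition cannot plausibly halve anyone's rate.

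Physical contact matters a little more. Final colonies will be roughly 30 to 35 μm across, so a quarter to a third may touch a neighbour by hour 8. Fast colonies collide more often, and discarding every merged colony could inflate the slow fraction by roughly a fifth of its value. Fitting each colony up to its last separate frame removes most of that bias.

The rinse also keeps only a tenth of the cells, which would matter if retention depended strongly on growth rate. However, concanavalin A binds wall mannan that both slow and fast cells carry, and after only ten minutes much of the loss should reflect which cells had reached the glass and made contact. Some size preference is possible, but a large bias against or towards slow cells is less likely. Comparing with a slide given longer to settle would check it.

I would expect your measured fraction to be close to the true one, with no meaningful contribution from nutrient competition. Keep the pre-contact measurements of colonies that merge, and report cells that never grow separately.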